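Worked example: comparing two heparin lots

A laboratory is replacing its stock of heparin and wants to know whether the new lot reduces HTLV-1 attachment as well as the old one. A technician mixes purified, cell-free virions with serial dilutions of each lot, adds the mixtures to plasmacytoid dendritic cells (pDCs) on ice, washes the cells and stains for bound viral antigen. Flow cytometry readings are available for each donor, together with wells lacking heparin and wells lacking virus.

A soluble competitor can block attachment only if it can reach the sites that the virus uses to bind. This becomes a difficulty when HTLV-1 is presented on intact infected cells or in their isolated surface matrix. Embedded virions appear to be shielded, and limited evidence indicates that heparin can then increase pDC responses, perhaps by bridging matrix and cell.

Here the virions are purified and cell-free. There is no matrix to shelter them and no infected cell to be tethered to a pDC. Ordinary competition is the right expectation, and the standard analysis applies.

1. Gate on live, single pDCs and record the median viral antigen fluorescence in each well.
2. Subtract the signal of the same donor's virus-free wells, which represents autofluorescence and nonspecific staining.
3. Calculate percent inhibition as 100 × (1 − corrected signal with heparin / corrected signal without heparin). Use each donor's own untreated value, since baseline binding varies between people.
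4. Plot inhibition against the logarithm of concentration, expressing both lots in the same units.
5. Fit a four-parameter logistic curve for each lot and donor, and read off the concentration giving half-maximal inhibition, the IC50. If a curve does not reach a plateau, extend the dilution series before trusting that value.
6. Divide the new lot's IC50 by the old lot's within each donor. Report the geometric mean of these ratios with its confidence interval, and compare maximal inhibition as well.
7. Accept the new lot if the interval lies within the tolerance that the laboratory set beforehand.

Some binding may remain at the highest dose, because heparan sulfate is not the only molecule that the virus engages. A dose-dependent fall can still be read directly as inhibition of free-virion attachment. The lot comparison needs no conjugate counts or matrix preparations.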